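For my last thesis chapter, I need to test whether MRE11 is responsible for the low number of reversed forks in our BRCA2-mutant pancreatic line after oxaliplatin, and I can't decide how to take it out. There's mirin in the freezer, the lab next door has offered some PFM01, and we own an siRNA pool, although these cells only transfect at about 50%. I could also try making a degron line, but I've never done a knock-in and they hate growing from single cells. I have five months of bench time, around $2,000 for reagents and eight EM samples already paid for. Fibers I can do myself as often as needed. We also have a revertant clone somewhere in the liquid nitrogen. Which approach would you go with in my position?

I'd use mirin for EM, but rescue alone won't prove degradation. Mirin also suppresses gaps behind forks and may shift repriming forks toward reversal, though that shift is unproven. A degron could easily consume all five months.

1. Thaw and verify the revertant now, including its fork protection.

2. Confirm degradation by fibers under your EM conditions, then titrate mirin at 12.5, 25 and 50 µM, choosing the lowest protective dose.

3. Confirm with PFM01 and siRNA, sorting for a fluorescent cotransfection marker and blotting the knockdown. PFM01 targets the endonuclease activity, so a negative result wouldn't exclude MRE11.

4. Run EM on oxaliplatin-treated mutant and revertant cells, with and without mirin, in duplicate, scoring internal gaps too. Bank a third crosslinked set in case money remains.

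Rescue of both reversal and tract length in the mutant supports MRE11-dependent degradation. Intact tracts, frequent gaps and low reversal even in the mirin-free revertant suggest that forks rarely reverse, whatever mirin does. If fibers show no degradation, check dose and timing before spending EM samples.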